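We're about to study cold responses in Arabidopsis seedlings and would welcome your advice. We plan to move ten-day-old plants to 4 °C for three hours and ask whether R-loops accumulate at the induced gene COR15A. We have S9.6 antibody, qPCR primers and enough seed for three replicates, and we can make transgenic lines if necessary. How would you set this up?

Most people would begin with S9.6 immunoprecipitation of extracted DNA (DRIP), and you should include it, but a blank would be inconclusive. In budding yeast, DRIP shows no induction at HSP104 after 15 minutes of heat, despite a working positive control. Crosslinked immunoprecipitation of tagged RNase H1 (R-ChIP) shows a rise there, best explained by hybrids. A chilled plant gene might share that problem, so compare the assays before switching.

1. Harvest chilled and unchilled seedlings together.
2. Run DRIP with a known positive locus and an RNase H-digested portion of each sample.
3. Make lines carrying tagged RNase H1, a tagged hybrid-binding-deficient version or empty vector. Crosslink, shear and immunoprecipitate under both conditions. The mutant reveals nonspecific enzyme crosslinking, which empty vector cannot.
4. Compare percent input at COR15A.

An RNase H-sensitive rise would settle the choice in DRIP's favour. I would change my mind if DRIP stayed flat with its controls working while R-ChIP rose beyond both control lines. Unless you see that pattern, keep DRIP as your main assay.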